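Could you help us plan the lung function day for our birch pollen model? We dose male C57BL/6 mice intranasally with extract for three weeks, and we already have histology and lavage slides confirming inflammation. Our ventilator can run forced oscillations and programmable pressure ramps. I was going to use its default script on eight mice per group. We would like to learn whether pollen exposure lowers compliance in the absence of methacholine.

Add a full-range pressure–volume loop from degassed lungs, and declare its compliance your primary outcome. The default script could miss a large change. With dust mite allergy, a loss of about 35% on the full-range loop shows up as only about 3% with oscillations and 6% with a partial loop. Even a partial loop reaching 40 cmH₂O falls short, probably because the lungs begin with differing amounts of air.

Those magnitudes come from one laboratory's BALB/c females and may not carry over to your males or to pollen. Begin with a small pilot, run as follows.

1. Book the ventilator for one to three days after the last dose. With dust mite, expect to lose about half the deficit by day ten.
2. Run your default script first, because the mouse will not survive degassing.
3. Confirm deep anesthesia, supply pure oxygen for about five minutes, and close the airway for about five minutes to let the gas absorb. Check these times against your instrument's settings.
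4. Ramp slowly up to 40 cmH₂O and record the volume delivered as total lung capacity.
5. Bring the pressure down to −10 cmH₂O. The air left behind is residual volume, which you subtract from total capacity to get vital capacity.
6. Inspect the run for leaks or incomplete degassing. Then fit C = ΔV/ΔP to the straight portion of deflation, near 3–7 cmH₂O, keeping that window for every mouse.
7. Record the percentage of total capacity remaining at 10 cmH₂O during deflation.

For 80% power in the main experiment, divide the pilot's standard deviation by its group difference in C, square the result and multiply by 16 to get mice per group.

Label each compliance value with its maneuver, and do not call the lungs normal because the default script finds nothing. If C falls, consult your histology before claiming remodeling, since fluid in the airspaces can also lower it.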